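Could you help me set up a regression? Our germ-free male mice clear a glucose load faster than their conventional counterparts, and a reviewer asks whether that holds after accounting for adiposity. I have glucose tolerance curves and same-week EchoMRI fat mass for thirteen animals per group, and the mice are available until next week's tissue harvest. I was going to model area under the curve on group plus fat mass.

Get a different fat covariate first. EchoMRI erratically counts the swollen germ-free caecum as fat, so a benefit of leanness could look independent of adiposity. Correcting body weight leaves that error intact, and scanning again without the caecum can raise your controls' readings.

At harvest, remove each caecum yourself. Then have a colleague, blinded to group and caecal size, weigh inguinal white, visceral white and interscapular brown fat, following fixed landmarks. Fit area under the curve = intercept + group effect + slope × summed depot grams, describing that sum as an adiposity index.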